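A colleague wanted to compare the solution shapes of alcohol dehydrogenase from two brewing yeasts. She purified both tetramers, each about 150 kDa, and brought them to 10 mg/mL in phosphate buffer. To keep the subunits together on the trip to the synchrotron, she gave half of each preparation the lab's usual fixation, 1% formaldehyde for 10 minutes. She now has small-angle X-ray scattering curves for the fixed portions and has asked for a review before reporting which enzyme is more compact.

These curves cannot yet support that comparison. Her recipe belongs to cell fixation, where crowding probably restrains the proteins. With purified protein, 1% formaldehyde can cause aggregation within 10 minutes and inflate apparent size and mass. Any difference between the enzymes might simply reflect how readily each clumps.

The most useful change is to switch to the NHS ester BS³, which at 1-10 mM generally leaves scattering essentially unchanged for up to an hour. I recommend repeating the work with her remaining protein.

1. Dissolve BS³ immediately before use in amine-free buffer near pH 7.4.
2. Calculate molar excess as reagent concentration (mM) times protein mass (kDa), divided by protein concentration (mg/mL). Here, 1 mM gives a 15-fold excess per tetramer. Use less if the protein is diluted.
3. Start with 1 mM for 30 minutes, taking earlier and later aliquots and keeping one untreated. Quench with 20-50 mM Tris, pH 8.
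4. Run a denaturing gel and select the mildest treatment that links enough subunits.
5. Subtract matched backgrounds and overlay treated and untreated curves. Reject any treatment that raises intensity at scattering vectors q below about 0.5 nm⁻¹ or smears the oscillations. An upturn proportional to q⁻⁴ signals large, compact aggregates. A crystal structure cannot replace the control, because her starting material may already contain larger oligomers.

If she must keep formaldehyde, 0.1% (33 mM) for 10-20 minutes should largely preserve the curve, although longer exposure will alter it. She should quench with 500 mM Tris, pH 8, and leave gel samples unheated. Weak linkage calls for changing reagent before raising the dose.

These limits rest on only a few proteins, so each enzyme needs its own overlay. She should not assume that gel filtration will rescue the fixed material. Finally, matching curves establish only overall shape, and BS³ may still cost a fifth to a half of the activity.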